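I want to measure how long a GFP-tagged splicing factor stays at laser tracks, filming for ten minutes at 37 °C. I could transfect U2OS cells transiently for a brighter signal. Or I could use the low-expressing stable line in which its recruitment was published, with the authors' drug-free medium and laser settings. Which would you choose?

With a scarce protein that has another job, I first ask whether any is spare. A standing demand can absorb so much of a supply that a new one goes visibly unanswered. Weakly expressed SNRPA1, for instance, gives almost no stripe, probably because splicing occupies it. Raising expression, or inhibiting transcription or splicing, brings one out.

That trap catches people who carry a result from overexpressing or drug-treated cells into cells with less free protein. Your precedent comes from the very same line without drugs, so its free pool is already known to suffice.

Take the stable line, whose more uniform expression suits kinetic measurements. Follow the published conditions, start filming immediately, and time the decay of the normalised track signal.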